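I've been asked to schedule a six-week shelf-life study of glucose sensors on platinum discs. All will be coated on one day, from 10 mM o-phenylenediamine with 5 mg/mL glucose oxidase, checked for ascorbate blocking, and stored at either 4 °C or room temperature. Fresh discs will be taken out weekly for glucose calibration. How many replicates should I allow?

The number depends on the starting signal, and I'd be inferring that from a barrier test. Films that trap their active component while forming can seal properly and hold almost none of it.

If my discs start with little enzyme, their decline could be buried in noise, and I'd miss a real temperature effect after six weeks' work.

On wires, 10 mM monomer can yield about fifty times less sensitivity than 300 mM, with similar blocking and despite the higher enzyme-to-monomer ratio. The cause is unconfirmed, labs' findings conflict, and discs may behave differently. I'll therefore book a pilot first, with five discs each at 10 and 300 mM. Another five will get 300 mM with 1 mg/mL enzyme, a saving that can be free on wires. I'll choose the lowest ascorbate-to-glucose current ratio, and calculate replicates from the scatter in that recipe's glucose slopes.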